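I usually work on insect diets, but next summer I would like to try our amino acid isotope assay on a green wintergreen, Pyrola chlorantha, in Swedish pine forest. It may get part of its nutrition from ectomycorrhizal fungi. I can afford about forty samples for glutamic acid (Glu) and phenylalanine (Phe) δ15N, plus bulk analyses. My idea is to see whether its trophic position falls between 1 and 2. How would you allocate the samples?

Spend most of them on the autotrophs growing beside your wintergreen, and compare the amino acids one at a time. Even plants that live entirely on fungi score about 1 or lower for trophic position. Their Glu and Phe both sit some 10‰ above the neighbours', nearer 15‰ with ectomycorrhizal partners, and taking the difference erases that rise. A score of 1 would therefore not show that your plant feeds itself.

This pattern is known from fully fungus-fed Japanese species. Its application to green plants is preliminary, so treat it as something to check for in Pyrola.

Lay out eight plots of 2 × 2 m, taking one wintergreen and three known autotrophs from each. That leaves eight analyses for repeats. Cut fungus-free shoot tissue, as fungi in roots may obscure the Phe signal. Aim for leaves of similar age throughout. Matching has no demonstrated benefit yet, but stage alone can shift stalk values by around 4‰ in fully fungus-fed plants.

For Glu, subtract the plot's mean autotroph δ15N from the wintergreen's δ15N. Do the same for Phe. These are your two ε values, and the spread among the autotrophs is your yardstick.

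Two values well beyond that spread are consistent with fungal nitrogen. One alone, or a rise of only a few per mil, is provisional and calls for repeats on matched tissue. If neither stands out, you have no support, though a diluted input could escape notice.

Set bulk δ13C, δ15N and nitrogen concentration alongside. Do not convert ε into a degree of dependence, because partly fungus-fed plants can exceed fully fungus-fed ones. It also demonstrates neither carbon transfer nor the form in which nitrogen arrives.

Go with the eight plots, report both ε values, and draw no conclusion about inorganic nutrition from trophic position.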